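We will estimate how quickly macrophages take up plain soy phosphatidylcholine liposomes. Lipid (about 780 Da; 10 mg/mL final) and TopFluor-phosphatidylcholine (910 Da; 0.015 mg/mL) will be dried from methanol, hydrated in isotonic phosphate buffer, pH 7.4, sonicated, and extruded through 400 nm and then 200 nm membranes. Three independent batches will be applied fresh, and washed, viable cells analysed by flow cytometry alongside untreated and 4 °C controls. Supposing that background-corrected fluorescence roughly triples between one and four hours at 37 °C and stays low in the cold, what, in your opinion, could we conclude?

The cold control argues against simple surface sticking, and gating on viable cells excludes staining of dead ones. Could the label alter bilayer packing enough to make these vesicles unrepresentative? It is about 0.016 mM against 13 mM lipid, or roughly one molecule in 800. That is too little to appreciably change an already fluid soy phosphatidylcholine bilayer, and extrusion largely sets the size anyway. The labelled vesicles are therefore a fair stand-in for plain ones. If the three batches agree, you could conclude that macrophages take up these liposomes by a temperature-dependent process consistent with endocytosis, accumulating roughly three times as much by four hours as by one.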